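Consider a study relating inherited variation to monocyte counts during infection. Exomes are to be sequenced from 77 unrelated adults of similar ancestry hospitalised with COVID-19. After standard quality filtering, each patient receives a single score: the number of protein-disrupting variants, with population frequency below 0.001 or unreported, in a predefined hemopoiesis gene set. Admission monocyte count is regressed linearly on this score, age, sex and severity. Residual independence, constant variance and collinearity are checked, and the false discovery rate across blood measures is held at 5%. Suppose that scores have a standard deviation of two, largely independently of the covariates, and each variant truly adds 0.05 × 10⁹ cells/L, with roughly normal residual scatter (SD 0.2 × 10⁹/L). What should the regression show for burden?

I'll start with the size of the signal. A score with a standard deviation of two, at 0.05 × 10⁹ cells/L per variant, contributes a standard deviation of 0.1 × 10⁹/L to monocyte counts. Against residual scatter of 0.2, that is about a fifth of the variance left after age, sex and severity. Since the score is largely independent of those covariates, the slope's standard error is about 0.2 divided by twice the square root of 76, or 0.0115. That gives a t statistic near 4.4 on 72 degrees of freedom.

I wonder whether 77 patients are enough once several blood measures are tested. Rare variants taken singly would be hopeless, but here they are pooled into one score with a stated spread. Even with ten measures and only this one associated, the threshold would be about 0.005, requiring a t near 2.9. I estimate power at roughly 99% before correction and a little over 90% afterwards, so multiplicity is unlikely to hide the effect.

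I also wonder about adjusting for severity. If the variants acted on monocytes mainly by changing severity, adjustment would remove part of their effect. That would require a substantial relationship between score and severity, though, and they are stipulated to be largely independent, so any such loss should be small.

I therefore expect a clear positive burden coefficient near 0.05 × 10⁹ cells/L per variant, with a 95% confidence interval of roughly 0.03 to 0.07. The estimate will vary by about 0.01 from sample to sample, but a typical p value would be below 0.0001, and the association should usually survive the 5% false discovery rate correction.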